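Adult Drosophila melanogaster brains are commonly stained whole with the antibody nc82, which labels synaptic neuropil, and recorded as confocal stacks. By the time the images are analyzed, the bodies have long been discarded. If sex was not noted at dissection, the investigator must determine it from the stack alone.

Inspect three protocerebral regions first: the ring surrounding the mushroom body peduncle, the arch above the central complex, and the lateral junction between them. All are larger in males, as is the pars intercerebralis region at the dorsal midline. The familiar antennal lobe glomeruli separate the sexes less cleanly. Although discovered through registration, the protocerebral differences are visible in unprocessed slices compared with known-sex references at matching depths. Informed observers approach 100% accuracy on good preparations. Because the evidence comes from one laboratory, confirm your accuracy blind on fresh brains of known sex.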